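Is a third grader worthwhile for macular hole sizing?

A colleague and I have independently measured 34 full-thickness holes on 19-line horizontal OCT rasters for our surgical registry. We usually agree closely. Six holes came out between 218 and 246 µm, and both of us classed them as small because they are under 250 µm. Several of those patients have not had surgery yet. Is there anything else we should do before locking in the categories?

Best answer: Most people measure the widest horizontal slice and take agreement as reassurance, but every grader then inherits the same scan bias. Minimum linear diameter means the tightest gap in the hole's widest meridian. Many holes are oval, and about three quarters are widest away from horizontal. Neither a third grader nor denser lines will recover that direction.

Bring back the unoperated patients for about 24 radial sections, manually centered on the hole, and discard decentered scans. Using the 1:1 µm display, pick the meridian with the widest hole. Measure its tightest gap parallel to the pigment epithelium, avoiding any operculum, and classify on that value as it stands.

For the remaining eyes, add 45 to 50 µm for a rough radial equivalent. Your six would land around 265 to 295 µm, so they are probably medium unless shown to be round. Individual eyes can easily depart from that estimate by 60 µm, so enter the raw reading, scan mode and probable group together.

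Support for this offset is limited. Test it on your device by averaging radial minus horizontal values from same-day scans.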